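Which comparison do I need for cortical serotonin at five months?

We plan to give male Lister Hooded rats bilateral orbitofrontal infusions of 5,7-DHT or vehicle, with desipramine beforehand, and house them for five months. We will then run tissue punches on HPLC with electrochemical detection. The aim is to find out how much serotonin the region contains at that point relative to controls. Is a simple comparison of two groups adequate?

Two groups collected at five months will answer this directly.

People run into trouble when they use such a late sample to infer what serotonin was during behavior tested months before. A local orbitofrontal lesion removes most of it at three weeks, but content can be indistinguishable from sham past three months. For that purpose they need matched lesioned and sham rats collected when testing begins. Your question concerns the amount present at five months, which is exactly when you are sampling.

Randomize the treatments, keep surgery and husbandry alike, and process punches from identical locations in mixed batches. Normalize to tissue weight or protein, then report the percentage remaining as 100 × lesion mean / sham mean, with a confidence interval. That interval matters, because a nonsignificant difference may still be compatible with a sizable deficit.

A result near 100% would be a legitimate answer, although it would not tell you how large the original lesion was or whether fibers had regrown. Run the terminal comparison as designed and report it as serotonin content at five months.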